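A treatment that alters how a signal is produced can seem to alter the process being measured. Leukaemia cells maturing in L-778,123, which blocks lipid attachment to proteins, switch on the appropriate genes but display few maturity markers. They look arrested, probably because the markers cannot reach the surface.

Likewise, importazole, which inhibits transport into the nucleus, can lower the total amount of a plasmid-encoded protein, possibly by reducing its expression. Nuclear loss then exaggerates the transport defect. Both drugs change the supply of what is detected.

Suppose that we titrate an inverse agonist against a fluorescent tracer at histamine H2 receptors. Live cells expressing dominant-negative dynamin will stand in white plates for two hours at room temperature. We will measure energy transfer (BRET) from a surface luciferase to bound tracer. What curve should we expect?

Here too, cells supply what is detected. BRET reflects surface receptor number as well as occupancy, and the dynamin mutant blocks only removal. Any ligand-driven delivery would mask displacement.

At β2-adrenergic receptors under these conditions, low concentrations of ICI118,551 raise BRET, possibly by that route, and incubation on ice restores a normal curve. For H2, a hump before the decline is therefore only a suspicion. Incubate parallel plates for two hours on ice and at room temperature, read promptly, and look for points above the tracer-only level. If a rise appears only in the warmer plate, fit the cold data.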